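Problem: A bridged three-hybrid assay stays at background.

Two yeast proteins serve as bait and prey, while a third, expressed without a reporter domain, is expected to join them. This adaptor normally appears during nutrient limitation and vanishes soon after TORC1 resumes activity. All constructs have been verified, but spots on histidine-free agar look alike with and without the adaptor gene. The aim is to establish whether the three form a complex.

Such results can occur when nutrient agar triggers proteasomal removal of the bridge. Suppressing TORC1 would jeopardize the growth readout, so begin by blocking destruction itself.

Supplement the agar with 75 µM MG-132, 0.003% SDS to aid entry, and 0.5% DMSO. An unmodified reporter strain can produce colonies within three days at 30°C. Compare spots with and without adaptor, also on DMSO/SDS plates. Adaptor-dependent growth can expose the missed complex, but needs biochemical confirmation. This application is an extrapolation, so demonstrate adaptor accumulation by immunoblot before believing another negative.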